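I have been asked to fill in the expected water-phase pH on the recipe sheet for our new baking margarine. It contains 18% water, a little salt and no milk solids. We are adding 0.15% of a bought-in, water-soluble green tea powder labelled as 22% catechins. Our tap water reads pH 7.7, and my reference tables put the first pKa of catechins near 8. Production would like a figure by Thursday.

The water responds to everything in the powder, and this label accounts for only 22% of it. Catechins keep best around pH 4 or below, so the remainder may include acid added for stability. A few percent could use up our water's bicarbonate. My pKa tables would lead me to pH 6 or 7, which could be two or more units too high.

I need the concentration in the water first. Dividing 1.5 g per kilogram by 0.18 gives about 8 g/L. For this sort of powder at that strength, I will pencil in roughly pH 4.3, with no correction for salt. That expectation rests on a single product, and the added acid is an inference, so I have to check ours.

Today I will look through the specification for acidulants, carriers and solution pH, then dissolve 0.83 g in 100 mL of our tap water and measure it. Once we have margarine, I will melt some at 80 °C, draw off the water and read it at room temperature beside an extract-free control. The figure stays provisional until then.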